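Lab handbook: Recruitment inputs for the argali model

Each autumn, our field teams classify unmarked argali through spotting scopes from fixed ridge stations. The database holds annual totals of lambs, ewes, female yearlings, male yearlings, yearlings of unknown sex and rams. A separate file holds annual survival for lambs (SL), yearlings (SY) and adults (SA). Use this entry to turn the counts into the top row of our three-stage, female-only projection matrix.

1. Compare the recorded yearling females with half of the previous year's lambs times SL, allowing for survey coverage. Repeated zeros or shortfalls suggest that yearlings were entered as ewes. Matching male and female totals are no reassurance, because both sexes get mistaken. This evidence is indirect, so the size of our own bias remains uncertain.

2. For every year, calculate R = lambs / (ewes + female yearlings + male yearlings + yearlings of unknown sex). The ewe column hides a share of yearlings that changes between surveys, even when the yearling columns are filled in. The combined total is the same wherever they were entered.

3. Model female lambs as 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the same census as the lambs. Never do step 2 without this step. R is diluted by yearlings of both sexes, so it must be multiplied by a total that includes both. The 2 supplies the males, and the 0.5 keeps only female lambs.

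4. Enter the top row as [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], taking R from the following autumn. The first entry is doubled because surviving lambs will be that survey's yearlings. Label it as bookkeeping so that nobody deletes it on the grounds that these animals do not breed.

5. Test the code on a herd whose makeup you specify. With 150 adult ewes, 25 yearlings of each sex and 72 lambs, R is 0.36, and the formula should return 36 female lambs. Getting 27 means that you left out the yearlings, while 31.5 means that you forgot to double them.

6. Review the assumptions. If independent data show that teams encounter the yearling sexes unequally, replace 2 with one plus the yearling males per yearling female. Overlooked lambs remain uncorrected. For herds with reliably known ages, simply use lambs per adult ewe.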